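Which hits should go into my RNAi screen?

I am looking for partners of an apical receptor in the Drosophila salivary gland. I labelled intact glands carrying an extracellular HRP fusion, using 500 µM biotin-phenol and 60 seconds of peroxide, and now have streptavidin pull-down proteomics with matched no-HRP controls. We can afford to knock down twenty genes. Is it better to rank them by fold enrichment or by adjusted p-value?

Image biotin and receptor together in identically labelled glands before ranking anything. Your conditions can deposit most of the label on extracellular matrix micrometres from the receptor. Those proteins would score well on both statistics, because their labelling also depends on HRP.

If the peaks are separated, lower the substrate stepwise, trying 50, 20 and 10 µM, or quench sooner, until biotin reliably tracks the receptor. Then repeat the pull-down and choose your twenty genes from the new data. Establish the dose afresh for every compartment or tissue preparation you screen.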